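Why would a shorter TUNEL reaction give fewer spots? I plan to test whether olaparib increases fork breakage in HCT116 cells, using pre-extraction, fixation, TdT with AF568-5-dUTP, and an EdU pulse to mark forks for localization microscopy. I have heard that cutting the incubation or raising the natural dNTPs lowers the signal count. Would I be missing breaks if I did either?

That drop has been reported, but neither its size nor its cause is known. TdT might favour natural nucleotides so strongly that some breaks receive dark tails. It is also possible that long, dye-rich reactions label nicks or the 3′ ends at forks. So the extra spots need not be broken forks.

You can choose without settling the mechanism. Use one hour of 100 nM camptothecin as a positive control, since it increases TUNEL overlap with new DNA in one human cancer line at least. Label those cells and untreated cells with 50 µM dye-dUTP and 10 µM total dNTPs for 12 hours at 37 °C. In parallel, try a one-hour version and a 100 µM dNTP version, adding no-TdT coverslips for both times. Count clusters per nucleus at common thresholds.

Adopt whichever gives the greatest camptothecin-minus-untreated difference with little no-TdT signal, favouring the quicker if they match. Untreated forks can already overlap TUNEL above chance, so judge olaparib against untreated S-phase cells, and co-stain Ku before calling the increase double-strand breakage.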